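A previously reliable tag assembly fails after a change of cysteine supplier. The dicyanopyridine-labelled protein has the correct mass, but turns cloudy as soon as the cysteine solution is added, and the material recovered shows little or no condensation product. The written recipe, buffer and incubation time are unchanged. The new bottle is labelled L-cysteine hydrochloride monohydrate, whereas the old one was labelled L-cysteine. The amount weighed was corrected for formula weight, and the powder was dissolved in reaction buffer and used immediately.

The hydrochloride is almost certainly acidifying your reaction. Correcting for formula weight gives the right amount of cysteine, but each molecule now brings an equivalent of HCl. At the high concentrations used for this step, that overwhelms an ordinary buffer and can take the pH down to about 2. This explains both symptoms, because acid can precipitate the protein, and condensation with the nitriles needs some of the cysteine's thiol and amine to be deprotonated.

To confirm it, make up the cysteine solution exactly as you did for the failed run and measure its pH. Indicator paper will do.

For the next attempt, either go back to the free base or neutralise the stock before it meets the protein:

- Dissolve the hydrochloride in about 70% of the final volume of reaction buffer, preferably degassed.
- Add NaOH with stirring. Expect to need slightly more than one equivalent, so for 10 mL of 0.5 M cysteine, start with 1 mL of 5 M NaOH and continue dropwise.
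- Let it cool, adjust to your usual reaction pH, typically 7.5, and make up to volume. Add any TCEP before the final adjustment, since its hydrochloride is also acidic.
- Use it promptly, because neutral cysteine oxidises in air to poorly soluble cystine.

Neutralising leaves one equivalent of NaCl, so 0.5 M cysteine also brings 0.5 M salt. Test a small aliquot of protein first, checking that it stays clear and gains 208 Da over the dicyanopyridine intermediate. A gain of 104 Da means only one nitrile has reacted and it needs longer. If it still clouds at the correct pH, suspect the extra salt and use the free base.

The precipitated protein may be recoverable if it refolds readily, but check its spectrum before trusting it. Any that stayed soluble can be exchanged into fresh buffer and treated again. Add the cysteine form and a final pH check to the written recipe so the next bottle doesn't catch anyone out.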